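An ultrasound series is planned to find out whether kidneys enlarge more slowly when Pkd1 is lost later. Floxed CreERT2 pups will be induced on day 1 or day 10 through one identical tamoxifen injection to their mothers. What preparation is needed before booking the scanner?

1. Measure kidney Pkd1 deletion for both days, since equal dosing yields roughly 20–30% measured deletion early and 1% late. Cre may work less well at the locus in older pups, or they may take in less tamoxifen.
2. Confirm each day by calibrated junction counting, because those copy-ratio figures count lingering excised circles as undeleted.
3. Design for 1% or less on day 10, where ratios barely move.
4. Scan both groups only if deletion is adequate and comparable. Otherwise, induce on day 1 or 2 and postpone the age comparison.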